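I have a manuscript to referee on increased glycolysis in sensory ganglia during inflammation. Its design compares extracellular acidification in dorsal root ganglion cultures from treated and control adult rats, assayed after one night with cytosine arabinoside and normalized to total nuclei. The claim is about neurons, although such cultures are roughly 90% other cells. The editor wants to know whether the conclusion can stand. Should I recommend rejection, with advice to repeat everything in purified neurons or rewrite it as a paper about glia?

I should recommend revision and ask for sister wells with the neurons washed out. Rejecting on cell numbers would be a mistake. In this very preparation, removing most neurons leaves little acidification and little oxygen consumption, presumably because the neurons are far larger than their neighbors. By insisting on glia, I could talk the authors out of a real neuronal finding.

They still owe me a control, since inflammation could raise glial metabolism without changing the cell mixture. Washed wells from control rats alone would miss that. My request needs to be specific.

First, they should plate sister wells from both treated and control animals and, shortly after plating, wash a few repeatedly with medium. This dislodges most neurons and leaves the more adherent cells.

Second, they should record acidification and oxygen consumption the next day, with washed and mixed wells sharing a plate, and then count NeuN-positive neurons and DAPI-stained nuclei.

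Third, they should take each washed-well rate per non-neuronal cell and multiply it by the number of non-neuronal cells in the matching mixed well. Dividing that by the mixed-well rate gives a rough share for each group. What I most want to see is whether the scaled non-neuronal rate rises enough with treatment to account for the increase in the mixed wells.

Fourth, they should give neuron percentages by group. Normalizing to nuclei is fine when those are similar. With neurons supplying nearly all the signal, however, 12% neurons in treated cultures against 10% in controls would by itself look like an increase of about a fifth.

If the other cells could explain the effect, the authors can try enrichment or present it as a property of the mixed culture. I will return the paper for revision and tell the editor that, given matched proportions and a non-neuronal share too small to explain the increase, I will accept the neuronal interpretation without purification.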